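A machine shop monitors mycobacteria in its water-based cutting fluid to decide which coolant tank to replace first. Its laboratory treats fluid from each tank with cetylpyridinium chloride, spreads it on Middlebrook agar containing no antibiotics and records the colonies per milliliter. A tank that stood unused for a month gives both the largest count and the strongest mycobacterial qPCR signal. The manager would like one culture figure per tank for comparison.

Growth on these plates comes from two sources, so total count = recovered mycobacteria + surviving competitors. The second term grows with the fluid's microbial load and can swamp the first. Heterotrophic counts warn of that load, whereas mycobacterial qPCR cannot see it.

It follows that recovered mycobacteria = total count × mycobacterial share. Measure that share for each tank by identifying a random tenth or more of its colonies through MALDI-TOF or sequencing, then compare the products. A low product with strong qPCR does not clear a tank, because competitors can mask mycobacteria.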